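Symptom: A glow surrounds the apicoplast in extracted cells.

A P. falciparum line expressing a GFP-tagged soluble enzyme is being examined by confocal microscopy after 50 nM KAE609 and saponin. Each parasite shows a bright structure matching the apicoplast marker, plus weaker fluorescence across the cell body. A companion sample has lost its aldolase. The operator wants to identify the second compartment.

**Likely cause:** The glow may be ordinary cytosol. KAE609 makes the parasite plasma membrane vulnerable to saponin, but a dose that empties it of aldolase can leave other soluble proteins behind. Even 100 nM can fall short, and correcting against aldolase will not fix this.

**Remedy:** Split synchronized trophozoites, 30–34 h after invasion and in normal-sodium medium, into vehicle, 100 nM and 1 µM groups. After 2 h, add saponin straight to 0.05%, choosing a lot already shown to release aldolase in a drug-dependent way. Rinse twice in PBS, settle the unfixed cells on poly-lysine and image within about 15 minutes at constant settings. If aldolase reappears in the companion sample, look for rings or faulty saponin before adding more drug.

**Reading the result:** Assign compartments from the 1 µM images. Cytosolic fluorescence should vanish, while apicoplast and mitochondrial signals can persist. Use a soluble luminal marker to confirm organelle integrity.

**If the glow persists:** This dose was worked out with only one enzyme's isoforms. Require complete loss of a leaderless fusion before proposing another compartment or membrane association.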